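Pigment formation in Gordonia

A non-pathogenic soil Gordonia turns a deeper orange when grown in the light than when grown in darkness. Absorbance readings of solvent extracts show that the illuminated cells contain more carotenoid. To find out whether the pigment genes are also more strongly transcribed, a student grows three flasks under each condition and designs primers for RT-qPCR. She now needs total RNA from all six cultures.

Digest about 10 mg of drained cells in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C, without detergent. Then add a silica column kit's lysis buffer and complete its protocol. Although Gordonia and Rhodococcus have waxy, mycolic acid envelopes, this large dose opens them reliably and nearly always gives intact RNA. A brief, dilute digestion can fail. Beating with steel beads, the intuitive treatment for tough cells, usually yields damaged RNA or none. Keep the column, because following lysozyme with TRIzol is also unlikely to give intact material.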